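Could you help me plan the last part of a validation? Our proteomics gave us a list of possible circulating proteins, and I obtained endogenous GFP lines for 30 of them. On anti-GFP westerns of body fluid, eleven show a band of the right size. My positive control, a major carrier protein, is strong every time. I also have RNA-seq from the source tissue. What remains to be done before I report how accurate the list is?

You still need to learn how often your western misses proteins that really circulate. It could be half the time or more, since tags can hinder secretion or be cleaved off, and faint bands vanish into background. Your carrier protein is too easy a test. Evidence on the miss rate is limited, so measure your own.

First, obtain five or more independently established circulating proteins with similar endogenous tags, covering your candidates' range of abundance, size and processing.

Next, run them exactly like the candidates, adding untagged and intracellular GFP lines. Accept only reproducible, correctly sized bands that are absent from the untagged sample and exceed leakage.

Then divide controls detected by all controls tested, and multiply by 30. That is the yield expected from a perfect list. If half the controls appeared, you would expect fifteen, and eleven would be unremarkable given the uncertainty. If nearly all appeared, suspect false candidates or overly easy controls.

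Finally, compare transcript levels of detected and undetected lines by Mann–Whitney test, without presuming that expression explains the blanks. Report both detection rates and label the other nineteen inconclusive.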